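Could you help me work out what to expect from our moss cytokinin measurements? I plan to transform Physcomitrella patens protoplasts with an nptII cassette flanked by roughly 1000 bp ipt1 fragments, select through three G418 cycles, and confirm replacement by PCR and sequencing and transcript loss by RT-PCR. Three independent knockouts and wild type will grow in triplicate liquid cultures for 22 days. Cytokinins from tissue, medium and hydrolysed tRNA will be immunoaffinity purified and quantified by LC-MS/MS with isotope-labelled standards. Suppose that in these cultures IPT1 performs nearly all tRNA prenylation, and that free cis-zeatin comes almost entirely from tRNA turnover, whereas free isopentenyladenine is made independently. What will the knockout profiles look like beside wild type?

The stated pathways tie two pools to IPT1: prenylated tRNA and the free cis-zeatin released from it. Free isopentenyladenine has its own supply. The question is whether anything else separating knockout from wild type could distort that pattern.

Transformants may carry random cassette insertions, which confirmation of the targeted locus does not exclude. However, an insertion would need to disrupt cytokinin metabolism substantially, and do so similarly in three independent lines. That is very unlikely, and a stray insertion would instead appear as one discordant line.

Recovery and biomass might also differ between genotypes. Labelled standards added before purification correct for column losses and ion suppression within each sample, but they do not correct for poorer growth. Tissue and medium values should therefore be expressed per dry weight, and tRNA values per amount of tRNA. Remaining differences could shift a modest change, but would hardly create or conceal near-total depletion.

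The knockouts should show almost complete loss of both isopentenyl and cis-zeatin nucleosides from hydrolysed tRNA, together with sharply reduced free cis-zeatin and its derivatives in tissue and medium. Free isopentenyladenine should persist at around wild-type levels, or higher if compensation occurs, shifting the free profile strongly towards isopentenyladenine types.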